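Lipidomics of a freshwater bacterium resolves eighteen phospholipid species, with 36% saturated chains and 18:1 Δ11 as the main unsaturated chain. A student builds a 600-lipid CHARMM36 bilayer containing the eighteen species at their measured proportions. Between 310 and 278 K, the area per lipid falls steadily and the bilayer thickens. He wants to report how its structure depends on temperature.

Variety in chain length and kink position helps natural membranes stay fluid, so a model that loses it can become too ordered.

**1. When does a model need compensation for this?**

It may need it when an extract is reduced to a few dominant species, particularly for cold simulations. One then preserves the saturated fraction, using lipids with two kinked chains if necessary, and replaces 18:1 Δ11 with Δ9, whose more central kink loosens packing. Success differs among labs, so that replacement needs checking against the full composition.

**2. Should this student change any chains?**

No. All eighteen species are present in their measured amounts, so both variety and saturation are intact. Switching to Δ9 would add disorder without any loss to offset. Steady shrinkage in area and thickening are normal on cooling.

**3. How should he finish the analysis?**

He should proceed as usual, confirming equilibration and running microsecond replicates at 278 K. He can then report area, thickness and trans dihedral fraction against temperature, with slopes and uncertainties, as the force field's predictions for this composition.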